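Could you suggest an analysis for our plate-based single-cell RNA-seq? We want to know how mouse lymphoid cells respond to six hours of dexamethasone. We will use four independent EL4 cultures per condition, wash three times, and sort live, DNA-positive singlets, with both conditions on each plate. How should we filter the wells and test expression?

Your gate confirms a nucleus in each droplet, but doesn't list everything else inside. When two objects are detected as one, the second one's material is attributed to the first. With mouse blood, that is probably why globin can turn up in roughly two-fifths of good leukocyte wells despite repeated lysis and washing. Red cells escape a DNA stain, so those wells need a globin score and a matching covariate.

For that to happen, the suspension must contain red cells. EL4 is an established T-cell line, and your cultures have no blood in them and produce no erythroid cells.

Use the standard workflow. Filter on read depth, detected genes and mitochondrial fraction, sum the retained counts within each culture, and compare treated with untreated using the cultures as your replicates.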